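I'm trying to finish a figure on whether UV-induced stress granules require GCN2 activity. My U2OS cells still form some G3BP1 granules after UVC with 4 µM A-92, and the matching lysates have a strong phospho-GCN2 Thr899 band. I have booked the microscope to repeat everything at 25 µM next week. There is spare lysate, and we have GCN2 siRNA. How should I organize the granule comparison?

Hold off on 25 µM, because your present dose may already work. A-92 can shut down eIF2α phosphorylation with little effect on Thr899 autophosphorylation. A severalfold excess can raise phospho-eIF2α by itself, which would confound your granule counts.

First, probe the spare lysate for phospho-eIF2α (Ser51), total eIF2α and a loading control. Then run vehicle and doubling doses from 1 to 16 µM, with and without UVC, using your imaging schedule. For each dose, subtract the unstressed vehicle phospho/total ratio from the irradiated ratio, and divide by the rise UVC causes in vehicle. Image at the lowest dose that brings this fraction near zero without raising the ratio in unirradiated cells.

Not every lab sees the two sites behave differently, so include your siRNA in both the blot and the imaging as a check. Score the percentage of granule-positive cells blind, including vehicle, drug-only and control siRNA groups. A similar drop with drug and knockdown supports a GCN2 contribution. Some granules can form even after GCN2 depletion, so their survival does not justify more inhibitor.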